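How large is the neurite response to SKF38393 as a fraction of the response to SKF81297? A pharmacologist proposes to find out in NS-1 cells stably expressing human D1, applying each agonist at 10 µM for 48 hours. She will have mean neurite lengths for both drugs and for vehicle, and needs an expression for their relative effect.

Call the lengths X for SKF38393, S for SKF81297 and V for vehicle. The natural expression is (X − V)/(S − V). It compares responses from rest only if V represents resting cells.

In ordinary medium it does not. These cells supply dopamine to their own D1 receptors and extend neurites, raising V. Both differences then describe only what each drug changes on top of ongoing stimulation.

We therefore need to lower that stimulation without occupying the receptor. SCH-23390 inhibits the background but also blocks the drugs' target. Reserpine depletes dopamine and leaves the target free, so SKF81297 restores outgrowth within 48 hours.

Measure all three lengths in 10 µM reserpine, marked by r:

Relative effect = (Xr − Vr)/(Sr − Vr).

Untreated parental and D1 wells show the original background and how much is removed. Optional maintenance in 10 µM haloperidol cannot substitute for reserpine, since spontaneous growth follows its washout. She should calculate her ratio entirely from the reserpine wells.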